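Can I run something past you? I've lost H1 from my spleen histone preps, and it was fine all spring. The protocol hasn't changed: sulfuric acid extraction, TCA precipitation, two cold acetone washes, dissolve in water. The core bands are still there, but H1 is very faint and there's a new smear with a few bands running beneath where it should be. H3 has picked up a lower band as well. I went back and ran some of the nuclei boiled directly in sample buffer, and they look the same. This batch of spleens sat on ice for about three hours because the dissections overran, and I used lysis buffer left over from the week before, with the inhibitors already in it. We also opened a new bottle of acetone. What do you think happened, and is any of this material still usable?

This looks like proteolysis before extraction. Spleen is rich in proteases, H1 goes first, and the lower H3 band fits tail clipping. The boiled nuclei show the same damage, which clears the acetone and precipitation.

The old buffer is my main suspect, since PMSF decays within hours in water, and three hours on ice compounded it. Next time, snap-freeze each spleen as it comes out, and add 1 mM PMSF plus an inhibitor cocktail just before lysis. Boil some nuclei immediately to confirm H1 is back. If it isn't, replace the inhibitor stocks.

I wouldn't use this batch for H1, tail modifications or quantitative comparisons, even where the cores look intact. Keep it for practice or as a degraded control, and check the H3 clipping with a C-terminal antibody if needed.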